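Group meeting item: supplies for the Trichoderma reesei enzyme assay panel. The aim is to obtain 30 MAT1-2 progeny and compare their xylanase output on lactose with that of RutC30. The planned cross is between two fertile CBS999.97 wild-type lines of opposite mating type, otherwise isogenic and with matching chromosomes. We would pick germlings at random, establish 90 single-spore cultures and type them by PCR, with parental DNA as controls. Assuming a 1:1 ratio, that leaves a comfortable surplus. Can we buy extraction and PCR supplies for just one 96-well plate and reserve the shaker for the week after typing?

With 90 cultures and a 1:1 ratio, we expect 45 MAT1-2 progeny, with a standard deviation just under five. The chance of getting fewer than 30 is below one in a thousand, so only a systematic bias or heavy losses would threaten the target.

Could one class go missing? Crosses between the original CBS999.97 mating partners can give inviable or segmentally aneuploid ascospores because of a chromosomal rearrangement between them. That could affect both recovery and enzyme output, but these parents have matching chromosomes, which removes the cause. Being otherwise isogenic, they also give little reason for one mating type to germinate later and be overlooked. The female sterility of the QM6a lineage doesn't apply, since RutC30 is only the assay comparator.

Could something else pass as a MAT1-2 offspring? Parental conidia could, but collecting discharged ascospores in the usual way makes that a small risk. Each ascus holds sixteen spores, including mitotic duplicates, but random picks from a pool of many asci should rarely be clonal siblings. Mixed cultures should be uncommon after single-spore isolation.

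A failed PCR could hide a true MAT1-2 culture, but the parental controls will expose a general failure, and scattered dropouts only eat into the surplus. Even with ten lost, we would expect 40. At one reaction per culture, the 90 samples, both parents and a water blank occupy 93 wells, so everything fits.

I'm confident that the plan is sound as it stands. Buy supplies for one plate and reserve the shaker for the week after typing.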